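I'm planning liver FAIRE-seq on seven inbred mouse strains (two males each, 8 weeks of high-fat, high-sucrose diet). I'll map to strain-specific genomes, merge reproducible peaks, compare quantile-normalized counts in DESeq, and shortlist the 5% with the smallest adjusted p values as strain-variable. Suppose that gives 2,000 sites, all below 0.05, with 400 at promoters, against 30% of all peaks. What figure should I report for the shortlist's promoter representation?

The arithmetic is 400 out of 2,000, or 20%, against 30% of about 40,000 peaks, so I need to ask whether anything could manufacture that gap.

FAIRE was developed on yeast and cultured cells, and relies on even crosslinking. Fatty liver may fix less evenly, and strains differ in steatosis, so signal-to-background could vary by strain. Quantile normalization removes much of such a global difference, though. What remains would have to push distal sites into the list selectively and in large numbers, since parity requires another 200 promoters. That seems unlikely with reproducible peaks.

DESeq was built for RNA counts and, here as there, detects differences more readily where counts are high. Promoter peaks tend to be strong, so I would expect this to favour their selection. It could make the underlying depletion look milder, but it is a poor explanation for the depletion itself.

Could one unusual strain supply most of the smallest p values? It would need to dominate the list and have an atypical promoter share, which is mainly plausible if one strain is wild-derived. Even then, those sites would be strain-variable, and strain-specific mapping limits the obvious artefact. I would check this before claiming that the variation is widely shared, but it doesn't alter the shortlist's composition.

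I would report that 20% of shortlisted sites are at promoters, versus 30% of all peaks: 0.67 times the expected representation, or a one-third depletion (400 observed, 600 expected).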